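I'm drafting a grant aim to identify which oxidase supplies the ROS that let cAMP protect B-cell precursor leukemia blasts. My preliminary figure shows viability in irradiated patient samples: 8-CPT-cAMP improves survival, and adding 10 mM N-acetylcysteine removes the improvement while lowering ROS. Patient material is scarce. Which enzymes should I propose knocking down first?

Most people would start with the NADPH oxidases, but your figure doesn't yet implicate ROS. N-acetylcysteine plus 8-CPT-cAMP can kill these blasts without radiation, apparently regardless of scavenging, and that mimics lost protection.

Spend your next vial on repeating the assay with 100 μM ascorbate. Include vehicle, agonist, scavenger, and both, each with and without irradiation. Examine the unirradiated pair first, and change scavengers if it kills clearly more than either component. Propose knockdowns only if a compatible scavenger reduces both ROS and protection, and a second one agrees.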